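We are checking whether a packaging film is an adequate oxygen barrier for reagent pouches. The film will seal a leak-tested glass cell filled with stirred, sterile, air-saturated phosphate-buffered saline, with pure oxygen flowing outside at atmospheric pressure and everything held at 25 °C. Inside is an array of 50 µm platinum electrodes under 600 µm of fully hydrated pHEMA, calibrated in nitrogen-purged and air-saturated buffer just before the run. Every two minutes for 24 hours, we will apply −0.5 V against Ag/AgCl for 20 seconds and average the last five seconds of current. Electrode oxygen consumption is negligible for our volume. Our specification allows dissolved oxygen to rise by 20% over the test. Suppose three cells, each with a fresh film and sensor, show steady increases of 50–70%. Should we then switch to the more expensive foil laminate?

A rise of 50–70% is physically possible, since pure oxygen outside could eventually bring your buffer to nearly five times its starting concentration. The cells are leak-tested, the temperature is fixed, and sterility excludes microbial respiration. The thick hydrogel will delay the response, but that would understate a rise, so it cannot excuse the film.

But does the same current mean the same oxygen concentration after 720 pulses? Your consumption is negligible for the whole cell, yet every oxygen molecule reduced leaves products at the platinum. The reaction generates hydroxide and, where reduction is incomplete, hydrogen peroxide. Both form beneath 600 µm of gel that stirring cannot reach. Diffusion across that layer takes many minutes or longer, while your pulses are only 100 seconds apart.

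Phosphate will buffer some of the hydroxide, although a local pH shift could still alter the electrode or gel. Peroxide is more directly troublesome, because platinum can reduce it at −0.5 V. Any that lingers contributes to later readings and gets counted as oxygen. Small electrodes shed their products fairly well, but neighbors in an array can load the same gel. You could therefore see a climbing current behind a perfectly good film. A brief calibration beforehand would miss this, and three fresh sensors would agree because they share a coating and pulse schedule.

I cannot tell from these details whether the drift could be large enough. It need not explain the whole signal, however. A true rise of 15% combined with a 30% upward drift would read as about 50%, turning a pass into a clear failure.

So I would hold the foil order and run one more cell for 24 hours with identical pulsing and air outside, which keeps dissolved oxygen constant. If its current stays flat, believe your result and buy the foil. If it climbs, the film has not yet had a fair test, and you should repeat the oxygen exposure with an optical sensor.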